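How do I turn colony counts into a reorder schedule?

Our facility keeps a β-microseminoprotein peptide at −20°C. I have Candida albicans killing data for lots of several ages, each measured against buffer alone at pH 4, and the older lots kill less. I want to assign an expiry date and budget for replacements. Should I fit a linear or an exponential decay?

Fitting either curve treats all lost killing as permanent, which could make you replace usable stock. Storage can mask this peptide's activity, probably through trace calcium binding, even when your acidic buffer has no added calcium.

First reassay each lot premixed with equimolar EDTA, such as 25 µM each, alongside fresh peptide. Calculate 100 × (1 − colonies with both / colonies with EDTA alone), and base replacement on that recoverable killing. Neither the loss rate nor the extent of recovery is established, so track your own lots. Users who must avoid chelators still need the peptide-only values.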